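The gentamicin protection assay is meant to tell us how well bacteria survive inside macrophages. You kill everything outside, break open the cells and count colonies. But an isolate that keeps slipping out alive meets the antibiotic, and you score it as cleared. Any head count depends on the rate of leaving.

Now let's schedule a chromatin experiment.

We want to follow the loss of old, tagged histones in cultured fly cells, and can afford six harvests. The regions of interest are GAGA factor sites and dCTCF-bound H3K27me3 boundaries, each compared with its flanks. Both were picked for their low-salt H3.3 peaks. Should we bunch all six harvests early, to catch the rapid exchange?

Notice that the timetable rests on a head count, and occupants can be numerous simply because few depart. H3.3 takes the place of our bacteria, with the error potentially running the other way: escape makes them scarce, while retention could make it plentiful. That mechanism is conjecture. But if the boundaries are slow, we could run out of harvests before much has happened.

And they probably are slow. H3.3 agrees with turnover across the genome, and both rise at GAGA factor sites. At dCTCF boundaries, H3.3 peaks where metabolic labelling is lower than next door. We have no established size for that difference, so first run a labelling pilot, measuring nucleosome density too, since low occupancy could contribute. Schedule each class from that pilot, and keep late harvests for the boundaries.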